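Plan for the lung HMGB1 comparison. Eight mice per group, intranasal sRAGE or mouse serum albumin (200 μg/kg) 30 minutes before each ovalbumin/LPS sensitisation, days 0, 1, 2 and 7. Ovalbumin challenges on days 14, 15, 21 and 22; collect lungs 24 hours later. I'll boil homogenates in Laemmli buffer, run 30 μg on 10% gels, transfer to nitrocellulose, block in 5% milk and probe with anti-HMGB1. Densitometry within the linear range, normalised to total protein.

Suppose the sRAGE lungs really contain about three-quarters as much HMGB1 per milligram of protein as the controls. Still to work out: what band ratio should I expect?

If my ratio came out wrong despite even loading and linear exposures, something must have changed the signal per molecule of HMGB1 or added signal at the same position. Total protein staining would reveal neither.

Could sRAGE have bound HMGB1 and hidden the epitope? To turn 0.75 into 0.6, it would need to mask a fifth of the HMGB1 on the membrane. Each dose is only about 4 μg per mouse, and the last comes sixteen days before collection, so very little should remain beside the large nuclear pool of HMGB1. Boiling in SDS would break any surviving noncovalent complex, and the gel would separate the partners. I can dismiss masking.

Could I have measured a second protein in the band? HMGB1 runs at roughly 25 to 30 kDa, close to immunoglobulin light chain, and immunised, inflamed lungs contain plenty of antibody. Equal background amounting to half the control HMGB1 signal would move the ratio to about 0.83. That mainly requires an anti-mouse secondary, however, and nothing in my plan calls for one. With a rabbit primary and a cross-adsorbed secondary, the contribution should be negligible. If my primary is mouse, a secondary-only strip will check it.

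The remaining steps treat both groups alike. HMGB1 dissolves readily in Laemmli buffer and runs behind the dye front on a 10% gel, while proportional transfer losses cancel in the ratio. The supposed difference is already per milligram of protein, which matches my normalisation.

I should therefore expect an sRAGE-to-control band ratio of about 0.75, or a band roughly 25% weaker after background subtraction and normalisation. That will describe total lung HMGB1, with intracellular and released protein counted together.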